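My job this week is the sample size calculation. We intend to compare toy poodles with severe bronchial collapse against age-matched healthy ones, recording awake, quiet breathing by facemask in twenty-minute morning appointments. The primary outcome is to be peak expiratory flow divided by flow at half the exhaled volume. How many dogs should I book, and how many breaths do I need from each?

Any number I calculate assumes that the outcome responds to the disease, and this one takes its reading at a landmark of cumulative amount. If a process finishes most of its work early, that landmark is passed early too. Whatever drags on afterwards goes unmeasured, and replication can't recover it.

In these poodles, I expect the halfway volume to fall within an initial rush of air. The abnormal part, a long period of very low flow, comes later. The ratio tends to sit near 1.2 in severe cases and healthy dogs alike. I could fill the diary for a year and end up reporting, with great precision, that collapse makes no difference.

So I'll change the outcome first, to one that captures the tail's duration. On a flow-time plot, I'll time the interval from flow falling below 25% of peak until the next sustained inspiration, and divide by the whole expiratory time. Volume-time plots will provide a second view of the early emptying. I expect a fraction near three quarters in severe cases and under a tenth in typical healthy dogs. Each appointment needs to yield five to ten steady breaths and a checked zero-flow baseline. I'll pilot a few dogs per group and set enrolment from the spread of their medians.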